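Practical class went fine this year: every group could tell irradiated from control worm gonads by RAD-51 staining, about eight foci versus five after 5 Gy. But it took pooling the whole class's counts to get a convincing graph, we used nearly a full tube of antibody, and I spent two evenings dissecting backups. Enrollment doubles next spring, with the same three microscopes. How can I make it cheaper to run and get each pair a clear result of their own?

I'd raise the dose to about 30 Gy. Your control count of five suggests students were counting pachytene nuclei, where normal meiotic breaks mask a small effect. Each Gy adds only about 0.7 foci in mid-pachytene at one hour, so 30 Gy should give roughly 25 versus five, an obvious difference from a few gonads per pair. They can also score the mitotic zone at the distal tip, which shows fewer foci at a given dose but almost none unless irradiated.

- Yields vary between labs, so pilot 0, 20, 30 and 45 Gy, fixing at one and three hours, and choose the condition and zone with plentiful but separate foci. Try your usual antibody concentration alongside twofold and fourfold dilutions at the same time.
- Use 15 to 20 µl of antibody per slide under a small Parafilm square in a humid box. Overnight incubation at 4°C often lets you dilute further, if the timetable allows.
- Give each pair one control and one irradiated slide, coded so they score blind, with about ten worms on each to allow for losses. Ten nuclei from each of three gonads per condition should be enough. Have them plot each gonad separately, and score the fraction of distal nuclei with three or more foci if counting is slow.
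- Book microscope slots of about 15 minutes for taking images only, then have students count in Fiji on laptops. The distal tip is easy for beginners to find, which shortens the queue.
- Replace most backup dissections with saved images and a few good slides from the pilot. Sealed slides generally keep for a few weeks in the cold and dark.

If you want to extend the meiosis lesson, spo-11 mutants give you nearly blank pachytene controls, though someone must pick homozygotes from a balanced stock. If you're limited to 5 Gy, switching to the distal tip should still help, but score more nuclei.

Before ordering anything, look at the distal tips in this year's slides or images. That will show you for free how clean the background is with your antibody.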